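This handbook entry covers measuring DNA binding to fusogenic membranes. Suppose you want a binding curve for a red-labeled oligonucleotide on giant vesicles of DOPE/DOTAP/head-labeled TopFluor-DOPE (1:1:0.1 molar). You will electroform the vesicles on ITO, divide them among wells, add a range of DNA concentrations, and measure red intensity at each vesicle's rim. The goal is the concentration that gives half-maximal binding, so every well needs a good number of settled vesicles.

1. Set up a chamber cooled to 3 ± 1 °C before anything else. The routine DOPC procedure leaves your wells empty with this lipid, and plasma cleaning plus a stronger, faster field will not rescue an uncooled run.
2. Coat nitrogen-plasma-cleaned ITO with 15 µL of roughly 1 mg/mL lipid, and apply vacuum for 15 minutes to remove solvent.
3. Close the chamber with a 1 mm spacer and add 150 mM sucrose, which will later help the vesicles sink.
4. Swell in the cold for three hours, with frequency and AC amplitude set higher than for DOPC. The cold allows vesicles to form, while the added amplitude and time make them plentiful enough.
5. Pipette into osmotically matched glucose over glass treated for 10 minutes with 1 mg/mL avidin. Wait 30 minutes at 20 °C, since finished vesicles can be imaged without cooling.
6. Count the settled vesicles, keeping those with bright rings because these are expected. If there are too few for every well, repeat cold at a higher amplitude. Otherwise, begin the DNA titration.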